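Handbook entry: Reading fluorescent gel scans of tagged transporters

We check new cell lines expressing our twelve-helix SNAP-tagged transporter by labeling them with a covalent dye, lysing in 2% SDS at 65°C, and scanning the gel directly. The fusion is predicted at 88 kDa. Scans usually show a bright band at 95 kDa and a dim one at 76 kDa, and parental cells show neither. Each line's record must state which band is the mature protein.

Leave that field open until you have compared preparations. Hot SDS lysis, even at 65°C, can drive most of a multipass protein into a sharp aggregate band only about a quarter above the monomer. The dye marks both.

1. Split the labeled cells and process half as usual, so that only handling differs.
2. Freeze-thaw the remainder with protease inhibitors, then spin at 100,000 g for 30 minutes at 4°C to collect membranes.
3. Extract overnight at 4°C in buffered saline with 1% dodecyl maltoside and inhibitors, which solubilizes gently. Spin again and save the supernatant.
4. Add reducing SDS sample buffer and leave overnight at room temperature, because heat promotes aggregation.
5. Scan both preparations on one gel. If hot lysis strengthens 95 kDa at the expense of 76 kDa, record a probable aggregate and monomer, respectively. Hydrophobic helices bind SDS unusually, so even a glycosylated monomer can run below prediction.
6. Test glycans only afterward, using the mild extract, because aggregates carry sugars too. An upper band unaffected by handling may be a real modified form.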